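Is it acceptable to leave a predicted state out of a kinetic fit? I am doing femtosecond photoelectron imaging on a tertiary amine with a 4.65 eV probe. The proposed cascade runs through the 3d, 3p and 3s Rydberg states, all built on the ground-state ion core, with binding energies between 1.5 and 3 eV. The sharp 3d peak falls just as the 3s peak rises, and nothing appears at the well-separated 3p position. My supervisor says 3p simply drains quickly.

Yes, your supervisor's reading is reasonable. You would have to worry if the intermediate had a hole in a deeper orbital, as some triplets without a nearby singlet partner do. Ionization tends to leave that hole intact, and the resulting cation state can lie too high for the probe. A long-lived population can then give almost no signal.

Your three states share the ground-state ion core, so they all ionize to the same cation state. Subtracting their binding energies from 4.65 eV leaves at least 1.65 eV for the electron. A substantial 3p population would show up, and its position is clear of the other peaks.

Integrate the two peaks and fit a decay and matching rise, convolved with your cross-correlation. Check the residuals for a lag in the 3s rise. To put a limit on the 3p lifetime, add that state and lengthen its lifetime until the predicted peak or lag exceeds your noise. Report that 3p is either short-lived or bypassed, since these data cannot distinguish the two.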